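The lower of two LC3B gel bands is usually scored as protein attached to lipid. In purified reactions it can also contain an activated intermediate that carries no lipid at all, so even a failed reaction may look productive.

A fast band also misleads in searches for self-cleaving DNA. Carried-over salt lets some full-length strands fold up and keep pace with cut ones, so inactive sequences are selected. Both errors treat equal mobility as equal identity.

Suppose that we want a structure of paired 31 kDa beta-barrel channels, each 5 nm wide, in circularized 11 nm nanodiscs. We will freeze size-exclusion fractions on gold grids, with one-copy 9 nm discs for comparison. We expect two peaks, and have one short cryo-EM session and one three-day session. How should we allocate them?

Choosing a sample by elution also trusts mobility, although compactness can disguise extra content.

| Method | Presumed species | Possible occupant |
|---|---|---|
| Protein gel | Lipid-linked LC3B | Soluble intermediate |
| DNA gel | Cut strand | Folded, intact strand |
| Column, later peak | One-copy disc | Two-copy disc |

Unlike the gels, the column could make us reject what we want, and spend three days imaging singles.

These two-copy discs can elute after their one-copy counterparts, overlapping one-copy 9 nm discs, probably because the fixed belt makes the second channel replace lipid. Freeze both peaks separately, and check by calibrated densitometry for the 1:1 channel-to-scaffold molar ratio of pairs. Use the short session to count barrels in class averages from both, starting with the later peak. Give the long session to the one that shows two.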